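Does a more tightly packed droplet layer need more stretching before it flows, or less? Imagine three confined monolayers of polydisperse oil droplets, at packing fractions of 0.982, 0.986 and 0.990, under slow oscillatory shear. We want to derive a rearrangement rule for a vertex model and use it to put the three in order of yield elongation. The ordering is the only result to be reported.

Start by relating junction size to water content, because that sets the order. With packing fraction φ and ρ droplets per unit area, each droplet comes with a water area of (1−φ)/ρ. Nearly all of it sits in the junctions, so their width scales as its square root.

Shear stretches droplets and shortens some contacts. If neighbors swap when two junctions touch, the distance between their centers is then ℓ = α√((1−φ)/ρ), with α ≈ 2. This is Princen's rule. Raising φ shrinks ℓ relative to droplet size, so droplets must elongate further before swapping.

When actual yield elongations are wanted in such layers, this prefactor misses them, and α should be fitted to measured yielding. Here only the order is wanted, and the classical cutoff captures that trend. Fitting would leave the ranking unchanged.

The wettest layer has ℓ√ρ = 2√0.018 ≈ 0.27, below the 0.3 at which simulations begin failing. Use α = 2 for all three, and rank the densest layer as needing the most elongation.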